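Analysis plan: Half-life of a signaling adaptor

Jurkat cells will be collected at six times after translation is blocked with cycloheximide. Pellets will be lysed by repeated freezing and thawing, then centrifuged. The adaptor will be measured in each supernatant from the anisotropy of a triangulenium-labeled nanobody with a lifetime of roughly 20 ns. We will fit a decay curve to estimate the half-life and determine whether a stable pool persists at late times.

Before fitting, we will eliminate a possible false plateau. DNA and RNA remain in cleared lysate and can retard the probe, resembling undegraded adaptor.

Every sample, standard and knockout blank will therefore receive Benzonase-type nuclease with 5 mM MgCl2, without EDTA, for 90 minutes at 37 °C before centrifugation. Using an irrelevant, identically labeled nanobody and an enzyme-free comparison, we will increase digestion until background stops falling. Immunoblots must show that the adaptor survives treatment. A stable pool will be claimed only above the detection limit (3.3σ/slope) from digested blanks.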